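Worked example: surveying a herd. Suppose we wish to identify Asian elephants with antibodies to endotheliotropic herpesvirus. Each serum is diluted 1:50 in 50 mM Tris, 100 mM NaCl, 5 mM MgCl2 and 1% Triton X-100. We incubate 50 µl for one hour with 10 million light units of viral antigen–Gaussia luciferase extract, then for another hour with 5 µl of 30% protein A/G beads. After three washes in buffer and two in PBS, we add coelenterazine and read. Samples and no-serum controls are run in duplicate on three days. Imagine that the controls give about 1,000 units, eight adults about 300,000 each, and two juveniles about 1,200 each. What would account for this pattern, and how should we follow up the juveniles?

Let's trace the light backwards. It comes from luciferase left on the beads after washing, and the intended link is serum IgG, held by protein A/G and bound to the viral antigen. Of the 10 million units we add, the blanks retain 0.01%, the juveniles 0.012% and the adults 3%.

Could serum carry the fusion onto the beads without specific antibody? Our blanks contain no serum, so they would miss that. But it would have to raise background 300-fold to explain the adults, despite Triton and five washes. The juveniles show what elephant serum at the same dilution can look like, and they add only 200 units. General serum stickiness is therefore much too small, and extreme stickiness confined to all eight adults is unlikely. Without specific antibody, we would expect the adults to sit near the juveniles.

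Now let's ask whether something could hide a juvenile signal. The adult results show that the beads capture elephant IgG and that the antigen is recognisable. Soluble luciferase inhibitors are washed away before reading, and differences in total IgG competing for the beads could hardly explain a 250-fold gap. The real limit is that we only see antibodies to this antigen, so a very recent infection, or one with a type that doesn't cross-react, could be missed.

We read the adults as seropositive from past infection, and probably latent carriers, and the juveniles as seronegative for this antigen. Most likely their maternal antibodies have waned and they have not yet been infected, which leaves them at risk of haemorrhagic disease on primary infection. We should start weekly whole-blood qPCR for the virus, track platelets and monocytes, and repeat serology every few months for seroconversion. Rising viraemia, falling counts, lethargy or facial swelling should prompt immediate veterinary treatment, with fluids, plasma and antivirals arranged in advance.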